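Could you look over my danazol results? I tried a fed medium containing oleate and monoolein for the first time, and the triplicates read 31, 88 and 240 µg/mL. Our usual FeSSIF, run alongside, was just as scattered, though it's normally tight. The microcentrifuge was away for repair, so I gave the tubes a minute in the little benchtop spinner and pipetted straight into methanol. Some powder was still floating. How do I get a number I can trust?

You almost certainly pipetted undissolved danazol, which the methanol then dissolved. Just 20 µg of powder in a 100 µL aliquot adds 200 µg/mL, and the scattered FeSSIF points to the separation rather than the new medium. Discard both sets, including the 31.

For the repeat:

- Equilibrate excess solid in fresh medium at 37 °C, in triplicate, sampling at 24 and 48 hours to confirm a plateau.
- Pass samples through a prewarmed 0.45 µm hydrophilic PTFE or PVDF syringe filter, which also catches floating powder. Discard the first 1 mL.
- Check adsorption by comparing a fully dissolved danazol solution in each medium before and after filtering. Aim for at least 95% recovery.
- Dilute into methanol immediately after filtering, before the sample cools.

If the filter clogs or visibly strips lipid from blank medium, borrow a centrifuge and spin at about 15,000 g for 15 minutes at 37 °C. Draw from beneath any surface film, spin again in a clean tube, and sample with a fresh tip, since powder clings to the outside.

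Trust the result when replicates agree within about 10% and FeSSIF returns to its usual value. If only the lipid medium still scatters, check a drug-free blank for phase separation.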